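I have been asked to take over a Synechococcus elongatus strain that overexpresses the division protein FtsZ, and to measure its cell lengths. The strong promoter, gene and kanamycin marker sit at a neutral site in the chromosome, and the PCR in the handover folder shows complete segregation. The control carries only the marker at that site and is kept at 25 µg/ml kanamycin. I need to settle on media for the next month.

I will make one batch of medium at the usual 25 µg/ml and use it for both strains. What settles this is the location of the gene.

I did pause over strong expression of a division protein. On a replicating plasmid, a construct like that may be sustainable at only about a tenth of the control's antibiotic dose, probably because heavier selection favors extra plasmid copies and therefore more protein. In that case I would titrate down to a few µg/ml and watch for lysis through several transfers.

My cassette, however, already occupies every copy of the chromosome. There is no plasmid whose copy number kanamycin could drive upward, so I have no reason to expect less antibiotic to relieve any burden from FtsZ. A dilution series would spend weeks on a mechanism this strain lacks.

I will grow both strains under matched light, confirm the extra FtsZ by immunoblot, and image independent cultures at similar densities. If the cells look sick, I will examine promoter strength and growth conditions first.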